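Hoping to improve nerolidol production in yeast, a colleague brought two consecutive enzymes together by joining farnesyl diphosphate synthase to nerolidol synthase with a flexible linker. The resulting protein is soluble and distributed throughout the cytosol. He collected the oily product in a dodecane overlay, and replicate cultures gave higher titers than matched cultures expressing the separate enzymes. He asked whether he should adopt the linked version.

Proteins anchored on lipid droplets appear to compete for limited surface, so gathering several there can yield less than anchoring the best one alone. That situation calls for screening single anchors first. His protein is cytosolic, however, and needs no droplet surface. The separate enzymes are therefore the right control, and he should adopt the linked version. Only if he later anchors several enzymes on droplets would he need to test them against the best singly anchored enzyme, since labs differ on whether a penalty occurs.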